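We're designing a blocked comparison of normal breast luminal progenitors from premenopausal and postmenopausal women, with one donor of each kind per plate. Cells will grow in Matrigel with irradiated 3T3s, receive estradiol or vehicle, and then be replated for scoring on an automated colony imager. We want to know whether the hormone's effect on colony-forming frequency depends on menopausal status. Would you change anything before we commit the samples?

Yes, take the 3T3s out of the treatment gels. You are looking for a difference between two responses, and feeders compress the response itself. They boost colony-forming frequency in these human progenitors without added hormone, leaving only a modest estradiol increment where dense, unaccompanied cells show roughly a doubling. Neither blocking nor precise imaging restores that signal.

Use 96-well plates with 50,000 progenitors per gel, keeping matrix and medium free of phenol red. Allow a week's growth, then a week with 10 nM estradiol or ethanol. The imager's colony plates can still have feeders. Calculate each donor's treated-to-control ratio of colonies per epithelial cell plated.

Experience is mixed across labs, so pilot one sort with zero or 200,000 feeders, holding progenitors constant. Look for the higher control and weaker ratio that mark masking.

Avoid dropping donors merely for unresponsive PGR and TFF1. A reasonable first attempt is PGR, GREB1, H19 and ESR1 together, after 48 hours' estrogen depletion and 24 hours' treatment, plus day seven if you like.

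Then compare your menopausal groups using the ratios obtained without feeders.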